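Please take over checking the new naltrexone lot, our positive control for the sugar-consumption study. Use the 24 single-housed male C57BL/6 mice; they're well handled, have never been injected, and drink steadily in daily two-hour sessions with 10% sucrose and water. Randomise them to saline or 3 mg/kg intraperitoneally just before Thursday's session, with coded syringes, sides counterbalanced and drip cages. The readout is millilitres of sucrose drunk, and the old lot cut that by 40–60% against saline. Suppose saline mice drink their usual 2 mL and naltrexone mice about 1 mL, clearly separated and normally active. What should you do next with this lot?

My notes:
I need to know whether this lot suppresses sucrose drinking well enough to serve as our positive control. Going from 2 mL to about 1 mL is a 50% cut, in the middle of the old lot's range, with twelve mice a side and clear separation. Could anything other than working drug give me that?

These animals have never had a needle, and a first intraperitoneal injection just before a session can put a mouse off drinking. But both groups get that same first experience, and the saline mice drank their usual amount. Whatever stress there was neither produced the difference nor squeezed the room available to see it. A round of habituation injections would buy me nothing.

Then there is what's in the bottle. Naltrexone usually comes as the hydrochloride, and dosing by salt instead of free base shifts the amount by roughly a tenth. That is too little to matter at 3 mg/kg, which should block most mu receptors through the session. The same ample dose means I could miss a modest potency shortfall, but nobody is asking for a potency assay. It has to work at the dose we use, and it does.

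Might the mice simply be sedated or unwell? Normal activity argues against sedation or gross toxicity. I can't exclude mild aversion, or some reduction in drinking generally, but those belong to naltrexone's own pharmacology and would apply to the old lot too. C57BL/6 mice are keen sucrose drinkers, so this is a suitable setting for the expected effect. As for measuring a one-millilitre gap, drip cages account for leakage, and counterbalanced sides and coded syringes take care of position habits and my expectations.

I'm confident this is a pass. I'll record the lot number with Thursday's results, mark it accepted, and put it into the sugar-consumption study at 3 mg/kg without further testing.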